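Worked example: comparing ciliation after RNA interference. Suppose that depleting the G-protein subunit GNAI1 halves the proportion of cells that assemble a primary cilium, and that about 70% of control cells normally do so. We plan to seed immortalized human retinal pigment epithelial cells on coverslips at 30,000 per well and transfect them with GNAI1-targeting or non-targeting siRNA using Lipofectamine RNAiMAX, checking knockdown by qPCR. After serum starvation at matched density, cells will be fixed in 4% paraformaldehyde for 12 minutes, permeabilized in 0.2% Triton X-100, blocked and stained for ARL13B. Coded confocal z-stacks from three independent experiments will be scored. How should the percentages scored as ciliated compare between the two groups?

Follow one of your cells through the experiment. It takes up siRNA, gradually loses GNAI1 protein, and then leaves the cell cycle when serum is withdrawn. Its mother centriole docks and extends a cilium, with ARL13B entering the ciliary membrane from early in assembly. Control cells go through the same transfection and starvation at matched density, so those stresses shouldn't separate the groups.

One possibility is that a depleted cell builds a cilium but fails to load it with ARL13B, so you score it as bare. However, ARL13B localisation depends on its own lipid modification and ciliary targeting machinery, with no established requirement for GNAI1. It is also a bright marker, so a moderately dimmer cilium would still be counted. To turn an expected 35% into 25%, nearly a third of the remaining cilia would have to become undetectable, and nothing here suggests such a defect. An acetylated tubulin co-stain could confirm this, but your prediction doesn't depend on adding one.

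The other question is whether the cell keeps its cilium until you image it. Resorption after serum exposure generally takes hours, whereas a rinse and transfer to fixative take a minute or so. Twelve minutes in paraformaldehyde crosslinks ARL13B in place before the Triton arrives, and any serum in the blocking solution reaches a cell that can no longer respond. Gentle washing should lose few cilia, and z-stacks will capture those pointing out of the focal plane.

You should therefore score about 35% of GNAI1-depleted cells as ciliated, against about 70% of controls. That is a halving, or a fall of roughly 35 percentage points, provided your knockdown achieves the depletion assumed in the example.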